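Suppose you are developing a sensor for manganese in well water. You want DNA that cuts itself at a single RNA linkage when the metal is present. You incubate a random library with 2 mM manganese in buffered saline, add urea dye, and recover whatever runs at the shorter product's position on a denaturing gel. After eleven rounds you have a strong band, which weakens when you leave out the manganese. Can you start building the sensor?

If you say yes now, you may build it from DNA that never cuts. Your scalpel collects everything at that position, however it got there. Cations carried into the loading buffer let some guanine-rich strands fold into compact shapes, probably quadruplexes, that survive 7 M urea. They run fast, you amplify them, and the band grows. Metal ions can promote folding too, so your manganese control settles nothing.

Ask whether the strand is broken. Elute the band, heat it without salt, and rerun it immediately beside size markers. Intact DNA returns to full length. You can also put different labels on either side of the cleavage site. Cutting separates them, whereas folding keeps both in the fast band and releases no small fragment. Or put an all-DNA version through your original procedure. If the band persists, it cannot reflect RNA cleavage. Conserved guanine runs are only a warning, since real catalysts have them too.

If folded strands dominate, go back to an early pool and do four things every round. First, quench with excess EDTA, here 4 mM. Second, ethanol-precipitate and wash with 70% ethanol, because EDTA leaves sodium free, and sodium alone supports folding. Third, dissolve in 7 M urea with EDTA and no added salt. Potassium, ammonium and lithium all support folding as well. Fourth, with the gel ready, heat at 90 °C for five minutes and load immediately.

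Underline that last word. In a salty sample, much of the DNA can refold during a few minutes on the bench, and a warm gel may not melt it again.

The evidence here is narrow. We don't know how often this happens, how much chelation and precipitation each contribute, or whether formamide helps. So test your own band as soon as it appears.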